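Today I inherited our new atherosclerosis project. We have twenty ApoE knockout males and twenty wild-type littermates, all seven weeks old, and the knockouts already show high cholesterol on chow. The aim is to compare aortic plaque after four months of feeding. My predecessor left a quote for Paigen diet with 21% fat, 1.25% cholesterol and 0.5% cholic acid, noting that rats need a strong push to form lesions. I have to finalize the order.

Rats without ApoE clear lipoproteins poorly, so a diet their littermates handle for months can overwhelm them. This one could kill all my knockouts in under two weeks, apparently by pulmonary edema, and weighing them might give no warning. I won't order it.

Chow should give mild root lesions by six months old. If we need more, I'll try a 15% fat Paigen diet in three knockouts for at least four weeks, leaving the others on chow. Labs disagree on tolerance, so I need to check ours directly.

I'll watch breathing and activity twice daily from the start, and measure lipids beforehand, around day five and weekly. I'll pull the feed if lipids keep shooting up and euthanize any rat struggling to breathe. Casualties get prompt necropsy with frozen-section Oil Red O, and edema or emboli end that diet. Even a clean pilot won't exclude later deaths.

Both genotypes will keep chow groups. My endpoint will be percent root area occupied by plaque, averaged over ten sections about 180 µm apart.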